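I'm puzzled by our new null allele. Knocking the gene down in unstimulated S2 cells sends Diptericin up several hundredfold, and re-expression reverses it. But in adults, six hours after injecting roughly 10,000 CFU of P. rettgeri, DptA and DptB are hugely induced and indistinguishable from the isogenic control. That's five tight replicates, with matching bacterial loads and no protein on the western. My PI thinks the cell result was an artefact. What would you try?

I suspect Diptericin is hiding the phenotype. At this dose and time it can miss the loss of an Imd repressor entirely, perhaps because it is already maximal. The rescue argues against an artefact, and the cells were unstimulated, so you haven't yet made the equivalent comparison in flies.

1. Run Attacin D on your existing cDNA, since it can still exceed infected wild type. This may not hold in every lab, so check that it rises in a pirk mutant before trusting a negative.
2. Measure DptA and DptB in unchallenged adults, relative to RpL32, because fold induction conceals baseline differences. Include dissected guts and fat body, since whole flies can dilute a local effect.
3. Inject heat-killed bacteria at several tenfold dilutions and sample at 3, 6, 24 and 48 hours, to reveal greater sensitivity or slower shutoff.
4. If all are negative, check larval haemocytes, which S2 cells most resemble, then try acute adult knockdown in case the null has compensated.

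If the baseline is raised, repeat in germ-free flies to see whether the microbiota drives it.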